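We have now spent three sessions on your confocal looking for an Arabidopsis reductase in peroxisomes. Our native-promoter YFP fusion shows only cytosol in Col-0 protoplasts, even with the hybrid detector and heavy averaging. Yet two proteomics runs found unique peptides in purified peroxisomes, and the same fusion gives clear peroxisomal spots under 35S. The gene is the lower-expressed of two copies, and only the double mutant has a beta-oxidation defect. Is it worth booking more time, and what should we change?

Yes, but change the genetic background. An abundant paralog can mask one of a weaker copy's locations. Your proteomics and double mutant suggest a real pool, though 35S spots alone could be mistargeting.

Transfect the native-promoter fusion into Col-0 and a verified single knockout of the stronger copy, with a red peroxisomal marker and 35S as a positive control. Score single sections at matched settings. The effect is unexplained and may not apply to peroxisomes. Knockout-only spots support targeting without showing wild-type amounts, so report the background and check your transcript for induction.

Cytosolic fluorescence could also hide the pool. Repeatedly bleach cytosol away from peroxisomes and look for YFP remaining in them, against a free YFP control.

Rescuing the double mutant would show the fusion functions. Image those seedlings at three to five days, when beta-oxidation is busiest.

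If that fails, try split GFP with the large fragment in peroxisomes, keeping your targeting signal exposed, or protease protection on purified organelles.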